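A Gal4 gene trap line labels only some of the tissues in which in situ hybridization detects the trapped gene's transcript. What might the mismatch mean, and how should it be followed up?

Most often the line is reporting only part of the gene's output. The trap captures only transcripts that splice into it, so tissues using a downstream promoter or splicing around the insertion go unlabeled. The other common explanation is a limitation of the readout, such as UAS silencing, low expression or the few hours that Gal4 and GFP need to accumulate. The in situ can also mislead through cross-hybridization to a paralog or lingering maternal RNA.

The quickest way to separate these is an in situ for Gal4 alongside the gene's probe, in stage-matched carriers. If Gal4 RNA is present in the unlabeled tissues, the problem lies downstream, so try a fresh, preferably nonrepetitive UAS reporter, stain for GFP and look a little later. Patchiness that varies among siblings points to silencing, whereas the same tissues missing in every fish favors an isoform difference.

If Gal4 RNA is absent, confirm the insertion site and its linkage to the pattern, since a second insertion could be responsible. Then use 5' RACE and RT-PCR to look for alternative first exons and skipping of the trap, and repeat the in situ with a nonoverlapping probe.

The line remains a useful driver for the tissues it labels, though homozygotes may retain gene function elsewhere. For the full pattern, knock Gal4 into an exon shared by all isoforms.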